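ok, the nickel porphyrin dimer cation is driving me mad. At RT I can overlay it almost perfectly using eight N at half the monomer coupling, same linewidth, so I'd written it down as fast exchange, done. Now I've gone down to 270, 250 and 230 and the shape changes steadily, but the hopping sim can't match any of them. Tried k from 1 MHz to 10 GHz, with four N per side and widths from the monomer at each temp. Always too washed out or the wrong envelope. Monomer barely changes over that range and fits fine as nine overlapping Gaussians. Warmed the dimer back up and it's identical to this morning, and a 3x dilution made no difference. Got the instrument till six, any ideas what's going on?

My best bet is the borrowed linewidth. The monomer's Gaussian width is probably mostly unresolved proton coupling, which hopping also averages, so keeping it fixed washes out the simulation. Fast exchange should narrow that part by √2, so your RT match doesn't establish the fast limit: residual exchange broadening may be cancelling the narrowing.

- Get the proton couplings from frozen-solution ENDOR, checking that monomer and dimer match. DFT alone can misplace the spin. Refit the monomer's residual width at each temperature with the largest protons explicit, so they aren't counted twice. Then exchange those protons too, fitting only k. Refit RT first.
- If cooling makes the spectrum lopsided, suspect the dimer's slower tumbling and include g and nitrogen anisotropy.
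- If neither works, try two populations, from conformers or ion pairing. Shared crossing points in area-normalised spectra would support that.

Before six, record both compounds at 230 with lower modulation and power to exclude instrumental broadening, then colder, and finally frozen to constrain the anisotropy. Save both samples for ENDOR.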